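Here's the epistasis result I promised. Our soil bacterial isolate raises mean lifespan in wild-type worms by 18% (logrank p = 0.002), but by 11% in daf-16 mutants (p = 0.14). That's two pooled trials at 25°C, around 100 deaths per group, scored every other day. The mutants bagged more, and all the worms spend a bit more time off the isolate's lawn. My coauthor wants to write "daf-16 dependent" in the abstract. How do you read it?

I read it as inconclusive, and wouldn't write "daf-16 dependent" yet. A significant effect in one strain and a nonsignificant one in the other doesn't show that the effects differ. Your 11% could be compatible with either no benefit or the full 18%.

The direct test is the genotype by bacteria interaction in a Cox model stratified by trial. Report its confidence interval, which I expect will be wide, and look at each trial separately. Rerun it with bagged worms counted as deaths as well as censored, since unequal losses could shift the comparison.

At 25°C, diet can mainly change early deaths, which logrank and Cox can miss. Your isolate may differ, so check whether the curves separate early and then converge. If so, add an early-weighted Gehan-Breslow-Wilcoxon test, labelled post hoc, and estimate the interaction using restricted mean lifespan. Prespecify both next time.

To settle it, I'd run three fresh trials with all four groups together, a null allele such as mu86, and enough worms for about 100 deaths per group in each. Score blind and daily, since the mutants die quickly at 25°C. That has a fair chance of showing complete dependence, though partial dependence could take far more. Record lawn occupancy too, because avoidance could cause mild dietary restriction, and spread both bacteria across the whole plate to limit it.

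For now, the abstract could say, "The isolate extended mean wild-type lifespan by 18%; whether this requires daf-16 remains unresolved."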